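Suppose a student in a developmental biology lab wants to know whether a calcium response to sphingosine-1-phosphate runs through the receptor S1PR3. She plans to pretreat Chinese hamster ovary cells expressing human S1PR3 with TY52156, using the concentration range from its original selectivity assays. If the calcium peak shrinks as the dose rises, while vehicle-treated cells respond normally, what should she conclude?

Now, you may remember that this compound can mislead you. When zebrafish embryos are bathed in S1P receptor antagonists at 50 to 100 micromolar, the drugs can stray from their advertised targets. In overexpression rescue at 100 micromolar, TY52156 counters fish S1pr1 and fails to counter S1pr3a. Whether that reflects the fish proteins, the dose, delivery or the indirect assay is unknown. In those embryos, you would titrate and check a knockout before naming any subtype.

But look at what is in her dish. She has a human receptor in mammalian cells, and she is working at the concentrations where selectivity was measured. Those are the conditions the label describes, so the label is the right starting point. Nothing about the fish gives her a reason to reassign the drug or clone a panel of receptors.

She should run the experiment as planned, with her usual vehicle and viability controls, and read a dose-dependent fall as evidence that S1PR3 carries the response.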